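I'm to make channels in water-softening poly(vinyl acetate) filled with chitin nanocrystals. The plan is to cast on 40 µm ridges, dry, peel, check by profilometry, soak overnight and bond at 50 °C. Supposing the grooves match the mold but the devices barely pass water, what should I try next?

My only inspection comes before the hardest step. Clearing an early hurdle overstates success whenever a later one asks for more. Fly larvae short of moulting hormone can manage one moult on extra cholesterol, probably through leftover enzyme activity, and still stall afterwards.

My crisp groove could be that first moult. Trusting it, I'd blame the inlets while the channel itself had flattened.

That happens with cellulose nanocrystals in this polymer: cast channels keep only 25–50% of their depth through soaking and bonding, unless pressed first. With chitin it's just a suspicion, so I'll section bonded devices. If they're shallow, I'll heat-press the next dry film on its mold at 90 °C for an hour, press the cover too, and section again after bonding to see whether more depth survives.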